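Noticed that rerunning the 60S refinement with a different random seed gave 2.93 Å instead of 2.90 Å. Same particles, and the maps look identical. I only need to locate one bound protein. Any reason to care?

No, a difference of 0.03 Å is ordinary variation between runs. Changing the seed typically changes how particles are divided into half sets, which slightly shifts the alignments and the point where the FSC crosses 0.143. Depending on your box size, the gap may be just one Fourier shell.

Keep either map, report the resolution belonging to that run, and go ahead with locating your protein. Both are 2.9 Å maps, and further seeds won't tell you anything useful.

The quickest route is to dock a 60S model and look for unexplained density. Check the unsharpened map or a copy filtered to 5 or 6 Å as well, since sharpening can break up a flexible or partly occupied factor. If the protein is clear, fit it and you're done. If it's weak, try focused classification without alignment, using a soft mask around the site to enrich the particles that carry it.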